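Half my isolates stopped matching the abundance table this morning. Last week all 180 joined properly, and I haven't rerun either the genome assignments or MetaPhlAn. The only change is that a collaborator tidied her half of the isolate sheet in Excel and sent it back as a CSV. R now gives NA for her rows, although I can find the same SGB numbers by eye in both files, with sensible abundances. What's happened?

Most likely her IDs now contain invisible characters, such as trailing or nonbreaking spaces. Run dput() on one failing ID and its partner in the abundance table, then charToRaw() if they still look identical.

For whitespace, clean the key in both tables with stringr::str_remove_all(x, "[\\s\\p{Z}\\p{Cf}]") and join again. If you get encoding errors, reimport with fileEncoding = "Windows-1252". If the comparison instead shows changed case or a missing SGB or t__ prefix, restore the original format. Then confirm that anti_join() returns no rows and the joined table has 180.

Failing that, take the SGB column from last week's sheet, matching by isolate ID. That comparison is worth making anyway, in case her tidying included sorting only some columns.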